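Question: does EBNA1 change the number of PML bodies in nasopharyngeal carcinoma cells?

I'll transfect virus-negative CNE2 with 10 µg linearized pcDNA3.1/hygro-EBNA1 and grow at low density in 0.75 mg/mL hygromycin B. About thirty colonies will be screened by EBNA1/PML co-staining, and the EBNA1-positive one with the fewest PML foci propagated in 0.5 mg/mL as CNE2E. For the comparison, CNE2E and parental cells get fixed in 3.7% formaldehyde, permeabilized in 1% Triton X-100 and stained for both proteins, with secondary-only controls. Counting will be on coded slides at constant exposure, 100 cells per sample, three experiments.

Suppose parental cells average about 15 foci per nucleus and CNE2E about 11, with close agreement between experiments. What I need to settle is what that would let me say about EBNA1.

Could this clone have had few foci regardless of EBNA1? Clones vary through inherited differences, integration and drug selection, and I would be deliberately choosing the lowest positive one from about thirty colonies. That pushes directly towards the observed result, and could plausibly yield 11 against 15 even if EBNA1 did nothing. Coded counting and three experiments only confirm that this particular clone differs.

I need several EBNA1 clones chosen without looking at PML, compared with equally selected empty-vector clones, or else inducible expression. Recovery of foci after silencing EBNA1 in CNE2E would also be persuasive. For now, I could say that CNE2E has about 27% fewer foci, but not that EBNA1 caused it.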